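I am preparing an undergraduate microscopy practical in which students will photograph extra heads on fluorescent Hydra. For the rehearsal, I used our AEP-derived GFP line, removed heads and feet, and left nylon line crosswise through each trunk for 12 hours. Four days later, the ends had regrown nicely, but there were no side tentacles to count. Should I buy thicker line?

Best answer: Change the strain first. Basel and 105 make ectopic heads after this injury, but AEP essentially does not, although all three activate Wnt genes. Repeat your procedure with Basel beside your line's parental stock and count ectopic tentacles on day four. The evidence on strains is limited, so this check matters. If only Basel responds, use it for the class. Should students also want heads at the foot end, thread lengthwise for 12 hours and then remove the oral half, because the regenerating oral end otherwise suppresses them.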